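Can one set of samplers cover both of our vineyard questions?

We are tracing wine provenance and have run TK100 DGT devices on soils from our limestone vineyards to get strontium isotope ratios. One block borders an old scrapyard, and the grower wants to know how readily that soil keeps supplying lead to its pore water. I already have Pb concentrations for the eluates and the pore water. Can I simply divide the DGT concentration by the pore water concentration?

That quotient, R, would only be an upper bound. TK100 trades protons for the cations it captures, and the acid apparently strips Pb from nearby soil particles. The result can be around three to ten times too high. Weakly buffered soils seem to fare worst, but limestone doesn't guarantee protection, and no single correction factor works.

Run the scrapyard soil again with Chelex devices beside TK100 under identical conditions. For each, calculate cDGT = MΔg/(DAt) from the recovery-corrected Pb mass M, diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. Then divide by pore water Pb. If TK100 comes out clearly higher, give the grower the Chelex answer, even if both ratios are below 1. A value around 0.2 indicates limited replenishment. The acid explanation is still an inference, which you could test by comparing pH at the device face and in bulk soil.

For provenance, stay with TK100. It suits Sr isotope work, whereas Chelex retains Sr poorly, especially in calcareous ground.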